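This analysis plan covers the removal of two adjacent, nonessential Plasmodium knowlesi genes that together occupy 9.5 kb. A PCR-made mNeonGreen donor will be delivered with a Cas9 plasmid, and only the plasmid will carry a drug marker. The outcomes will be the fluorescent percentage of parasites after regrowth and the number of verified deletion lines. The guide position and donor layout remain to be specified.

The usual approach reuses 400 bp arms, but these edit poorly and erratically when about 5 kb from the cut. In P. knowlesi, the edited percentage among survivors declines gently with distance, and lengthening the arms offsets much of the decline. We will therefore cut once, midway through the region, and use 800 bp arms. Approximately half edited is our planning estimate, though the pattern is established only for one guide at one locus. Because unedited parasites will remain, we will clone, counting a line as verified when it has integrated the reporter and lost the original sequence.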